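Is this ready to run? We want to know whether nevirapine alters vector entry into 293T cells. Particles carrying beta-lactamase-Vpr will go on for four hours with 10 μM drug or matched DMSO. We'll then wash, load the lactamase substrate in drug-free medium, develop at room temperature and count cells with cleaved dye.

Solvent effects on membranes are the obvious worry, but your matched DMSO covers them.

You are also taking a reading after withdrawing an inhibitor, and inhibition can outlast withdrawal. After this very pulse, vector cDNA stays flat or rises slowly for hours, for unknown reasons. Anyone timing synthesis from that wash would need to measure recovery first.

To mislead you, though, the lingering suppression must affect something that your signal depends on. Your lactamase arrives as finished protein inside the particle and reaches the cytoplasm at fusion. It cleaves the dye whether or not cDNA is ever made. Reverse transcription may well remain stalled throughout development without changing the count of cells entered. Run the assay as written, with no extra washes or recovery period.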